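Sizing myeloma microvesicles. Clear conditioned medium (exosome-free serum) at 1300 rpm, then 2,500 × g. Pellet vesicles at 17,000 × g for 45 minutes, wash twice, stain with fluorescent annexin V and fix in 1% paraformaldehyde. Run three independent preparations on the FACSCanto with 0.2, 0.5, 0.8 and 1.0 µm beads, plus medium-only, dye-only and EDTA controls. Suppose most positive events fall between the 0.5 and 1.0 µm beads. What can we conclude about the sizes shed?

The vesicles pass through several selections before receiving a size. The 2,500 × g spin removes some of the largest, the 17,000 × g spin and washes leave many small ones behind, and annexin V labels only those exposing phosphatidylserine. The cytometer then misses most vesicles below several hundred nanometres. Since small vesicles usually far outnumber large ones, the undetected fraction is probably the majority.

The final conversion from scatter to diameter adds a separate error. Assuming the beads are polystyrene, their refractive index is about 1.59, against roughly 1.38–1.40 for vesicles and 1.33 for buffer. A vesicle therefore scatters tens of times less light than an equally sized bead. As a rough estimate, events between the 0.5 and 1.0 µm beads correspond to single vesicles of 1–3 µm or more, depending on the optics.

Those events need not be single vesicles, either. Repeated pelleting creates aggregates, and many small vesicles crossing the laser together can register as one event. The medium, dye and EDTA controls address background and binding specificity, but exclude neither effect.

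The supported conclusion is only that most detected annexin-positive events scatter like 0.5–1.0 µm beads. It does not follow that the cells mainly shed vesicles of that diameter, and most are probably much smaller. Sizing requires serial dilution to check coincidence, Mie-based scatter calibration, and an independent method such as resistive pulse sensing or cryo-electron microscopy, ideally including material taken before pelleting.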